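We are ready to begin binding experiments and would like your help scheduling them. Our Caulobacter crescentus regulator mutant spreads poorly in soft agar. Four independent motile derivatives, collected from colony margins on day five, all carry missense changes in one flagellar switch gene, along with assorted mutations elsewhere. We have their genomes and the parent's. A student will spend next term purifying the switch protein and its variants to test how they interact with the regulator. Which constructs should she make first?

Before ordering constructs, take independent wild-type colonies through the same five days in soft agar and sequence purified isolates from their margins. Her project assumes that the switch mutations compensate for the regulator defect. They could instead help any Caulobacter spread, in which case they give you no reason to expect binding.

Match all conditions, and pick margins even if they look unremarkable. Sequence at least two isolates and their starting strain, subtract parental variants in each background, and include large deletions. If neither has a switch mutation, check that gene in several more, since two can easily miss it.

If wild type acquires changes anywhere in that gene, postpone the purification. Either way, group the mutant-specific changes by operon and pathway. Different hits in one pathway that could offset the defect may provide better protein targets.

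Her first constructs should place a pathway allele and a switch allele, alone and combined, in the unselected mutant, plus the switch allele in wild type. Score spreading early. Evidence for this complication is sparse, and shared mutations may still contribute, so let those strains decide what she purifies.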